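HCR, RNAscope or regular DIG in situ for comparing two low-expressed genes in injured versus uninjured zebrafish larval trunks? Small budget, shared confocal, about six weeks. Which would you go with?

I'd go with HCR. It works well in whole larvae, shows both genes in the same animal, and suits intensity comparisons. RNAscope is the better choice if transcripts are extremely scarce, but costs more. DIG is cheapest and needs no confocal, but is best for clear on/off differences.

1. In week one, order split-initiator probes, ideally 30 or more pairs per gene, plus 647 and 546 amplifiers, and book the confocal. Oligo pools keep costs down. Give the weaker gene 647, and avoid 488 because of autofluorescence.
2. While waiting, fix injured and uninjured siblings overnight in 4% PFA at 4°C and store them in methanol. Use pigment-free fish if available.
3. In week three, pilot with about 16 nM probe overnight at 37°C and 60 nM of each hairpin overnight at room temperature. Include a known positive and injured larvae without probe, since wounds can glow and trap reagents.
4. In weeks four and five, run three clutches with about ten larvae per condition. Image with identical settings and measure background-subtracted signal over the same somites, leaving week six for repeats.

If the positive control works but your genes stay invisible, switch straight to DIG with long color development, and use qPCR on dissected trunks for the comparison.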